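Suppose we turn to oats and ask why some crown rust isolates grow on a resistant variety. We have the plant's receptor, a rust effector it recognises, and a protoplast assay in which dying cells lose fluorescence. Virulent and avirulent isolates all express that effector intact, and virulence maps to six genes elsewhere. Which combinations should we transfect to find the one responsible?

Pairing each gene with the receptor detects recognition, but it would miss a suppressor. In wheat mildew, Pm4 virulence maps to just such a gene, SvrPm4, one allele of which reduces effector-triggered death in Pm4b protoplasts. Our rust may or may not work that way, so let the plate tell us. Establish death with receptor plus effector, then add each candidate's virulent and avirulent alleles separately, holding total DNA constant. Keep the pairwise wells too, and follow up any gene that reduces death only in its virulent form.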